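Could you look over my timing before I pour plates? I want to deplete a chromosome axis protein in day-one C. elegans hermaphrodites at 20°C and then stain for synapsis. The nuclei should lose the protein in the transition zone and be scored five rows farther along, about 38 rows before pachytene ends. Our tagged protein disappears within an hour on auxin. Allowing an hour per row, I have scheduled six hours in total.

A gonad shows time as distance because nuclei enter meiosis distally and move along it in roughly the order they entered. Reading rows as hours therefore depends on their speed in the stretch concerned. An hour per row becomes misleading within the last 20 rows of pachytene, where movement drops to about 0.8 and then 0.57 rows per hour, and journeys take about half as long again as expected.

Your nuclei are scored 38 rows from the end, well before that slowdown, so your schedule is reasonable as written.

Move synchronized worms to auxin for six hours, which allows one hour for depletion and five for travel. Keep siblings on solvent-only plates for the same period. Dissect and stain both groups together, then score synapsis at your chosen position.

Early nuclei move at roughly 1.2 rows per hour, so they may cover six rows instead of five. That difference is comparable to the uncertainty in marking the edge of the transition zone. Go ahead and pour the plates.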